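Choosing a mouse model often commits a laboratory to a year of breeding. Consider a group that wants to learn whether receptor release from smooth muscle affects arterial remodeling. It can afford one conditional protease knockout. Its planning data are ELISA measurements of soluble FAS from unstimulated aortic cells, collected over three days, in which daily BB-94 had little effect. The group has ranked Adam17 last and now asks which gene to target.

The ranking must be tested before any animals are ordered. Constitutive release over days can rely substantially on ADAM17 yet persist under generous, repeated doses of BB-94 or GM6001. The group could thus spend its year on the wrong gene. This behavior is documented only narrowly, which makes a check in mouse cells essential.

The group should stably silence Adam17 with two separate shRNAs and confirm protein loss at both ends of a 72-hour collection. With soluble FAS expressed per cell, the fraction lost is 1 − (knockdown ÷ non-targeting control). At least three biological replicates and two isolates are needed. Separate overexpression of TIMP-1, TIMP-2 and TIMP-3, compared with empty vector, adds support if only TIMP-3 suppresses release and caspase-3 shows no accompanying apoptosis.

Adam17 becomes a leading choice if both shRNAs substantially lower output, even though this does not prove direct cleavage. Another gene deserves the investment if thorough depletion has no effect and the confidence interval rules out a worthwhile reduction. With weak or inconsistent silencing, breeding should wait.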